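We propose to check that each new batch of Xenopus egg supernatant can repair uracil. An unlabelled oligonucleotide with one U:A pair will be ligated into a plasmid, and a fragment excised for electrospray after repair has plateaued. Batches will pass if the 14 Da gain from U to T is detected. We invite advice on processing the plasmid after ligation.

Review: The assay uses DNA in whatever state construction leaves it, which can affect the route that repair takes. Ligated circles are relaxed, and in egg supernatant they yield mostly 2-nt patches, while supercoiled circles yield mostly longer ones. This distorts any conclusion that depends on how many nucleotides are replaced.

Your criterion does not. Both forms are repaired, and a patch of any length puts T in place of U. Its unlabelled neighbours are replaced by nucleotides of the same mass, so the shift is 14 Da either way. Use ordinary exonuclease cleanup and purification, add the relaxed circles to extract, and score the product peak.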